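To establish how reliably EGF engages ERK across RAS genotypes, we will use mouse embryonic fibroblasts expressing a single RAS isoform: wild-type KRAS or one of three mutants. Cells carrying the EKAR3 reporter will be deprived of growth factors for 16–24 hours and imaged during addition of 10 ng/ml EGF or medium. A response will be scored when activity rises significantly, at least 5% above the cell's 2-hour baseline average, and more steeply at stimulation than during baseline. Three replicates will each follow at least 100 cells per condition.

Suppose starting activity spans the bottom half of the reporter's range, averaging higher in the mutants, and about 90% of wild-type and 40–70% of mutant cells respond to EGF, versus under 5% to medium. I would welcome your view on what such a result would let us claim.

Let's imagine we concluded that mutants respond less often, and were wrong. Where would the error hide? The medium control measures false positives, so it can't reveal missed responses. Our suspect is the scoring step, where a high baseline both raises the 5% threshold and leaves less reporter headroom.

How much would we have to miss? To turn a true 90% into 40–70%, we would need to lose roughly a quarter to a half of the responding mutant cells. Yet even our highest starters have half the reporter's range left. For a cell at mid-range, 5% of baseline activity is only about 2.5% of that range. A substantial EGF response should clear that easily, so neither saturation nor the shifting threshold is likely to explain the gap.

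Could spontaneous fluctuations in mutants defeat the significance and slope tests? They might hide marginal responses, but EGF at 10 ng/ml normally produces a sharp rise within minutes, and we have two hours of baseline for comparison. Losing that many clear responses is unlikely. We can confirm this from the same traces by comparing genotypes at matched baselines.

So we can claim that, in these starved single-isoform fibroblasts, 10 ng/ml EGF produces a detectable ERK increase less reliably with mutant KRAS than with wild type, although many mutant cells remain responsive. We should report each mutant separately and remember that a nonresponder may already have active ERK. The result doesn't identify the mechanism, such as feedback or already GTP-loaded RAS.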